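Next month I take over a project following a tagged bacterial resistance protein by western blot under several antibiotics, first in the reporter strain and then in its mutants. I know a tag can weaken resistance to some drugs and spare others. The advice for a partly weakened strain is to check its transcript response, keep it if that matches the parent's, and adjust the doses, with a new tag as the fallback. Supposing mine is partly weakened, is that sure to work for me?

No. It is a reasonable place to start, but the strain will have to earn its place in my own pilot.

The effect is real enough. Putting His6 on the C terminus of Bacillus subtilis VmlR takes retapamulin resistance down about eightfold, while resistance to the related tiamulin holds. There is also reason for hope, because that strain remains much more resistant than the knockout and retapamulin still induces the protein strongly. That size applies to LB at 37°C, and I need figures for my own protein and conditions.

The step I can count on is measuring the damage. For every antibiotic I intend to use, I'll determine minimum inhibitory concentrations (MICs) for parent, reporter and knockout in the same run, with replicates and twofold steps wide enough to bracket all three. The parent-to-reporter ratio gives the loss, and the reporter-to-knockout ratio gives the remaining defence. Skipping a drug because its cousin passed would defeat the purpose.

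Even a comfortable margin over the knockout leaves regulation in question. Under light lincomycin exposure, cells amass more inactive VmlR than active VmlR, in all likelihood because functional protein relieves the ribosome stalls that induce it. For each drug with an intermediate MIC, I'll set the reporter's transcript induction beside the parent's at several doses that permit growth.

Agreement would justify the pilot. I'll titrate each antibiotic in the reporter, watch growth and blot at half an hour, looking for a clear signal in healthy cultures. Mutants will have that reporter as their baseline, so that its existing handicap isn't counted as their phenotype.

Mismatched induction, almost no protection or a need for native activity would send me to a redesigned tag. That one might be impaired as well, so it would face the whole comparison again.

I'll run the cheap MIC series first and hold off ordering a new construct until these checks give me a reason.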